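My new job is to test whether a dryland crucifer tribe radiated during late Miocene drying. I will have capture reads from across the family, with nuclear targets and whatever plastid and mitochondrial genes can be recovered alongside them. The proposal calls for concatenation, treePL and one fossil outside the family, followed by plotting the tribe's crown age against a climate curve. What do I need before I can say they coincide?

These dates come at the end of a chain. Reads become genes, poorly recovered samples are dropped, alignments yield branch lengths, and treePL turns those lengths into time using the fossil. Bootstrapping resamples alignment columns, so it tells me nothing about the choices along that chain.

Would a consistent backbone reassure me? It shouldn't. In one plant family, and perhaps others, this setup can yield crown ages some 15–20 million years apart for a single genome whose backbone scarcely changes. That is longer than the entire late Miocene. I don't know how much my younger node would move, so I'll track it alongside the family crown.

I'll start by giving each genome its own dated tree, because their branching can conflict and mitochondrial dates can run much older.

Then comes the sample cutoff, the one cause that has been pinned down. Wherever genes are missing, I'll require about 15%, 50% and 80% per sample and keep each age and interval. I mustn't stop if the first two agree: in that family it is the final tightening that cuts the mitochondrial age by around 30%. For the other genomes, I'll be finding out whether there is any effect. I could lose over half my species at 80%, with no assurance of greater accuracy.

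Codon-aware alignment might matter too, though nobody should call that settled. I'll align a modest gene set with and without it, including the taxa that define both crowns and the calibrated node, then estimate branch lengths on one topology and date them identically. A gap larger than my bootstrap interval means inspecting the alignments and trying the full data both ways. Agreement means keeping one.

Regardless, I'll re-date one tree across reasonable smoothing values and fossil bounds.

My figure will show the spread from every influential choice, or say that the age held under those tested. I'll claim a coincidence with drying only if the tribe's whole range falls within that period.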